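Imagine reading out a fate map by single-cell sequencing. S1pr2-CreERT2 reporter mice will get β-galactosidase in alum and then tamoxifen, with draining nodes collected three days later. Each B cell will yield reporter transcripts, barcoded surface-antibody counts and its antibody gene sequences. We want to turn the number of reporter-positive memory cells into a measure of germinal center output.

Recombination occurs in both activated and germinal center B cells, whatever instrument detects it. Labeled memory therefore need not all be germinal center output. Write it as L = H + U, where H is highly divided and U is little-divided and of uncertain origin. U can reach about L/2, even with later tamoxifen.

Labs disagree on this, so inspect your labeled IgD⁺ memory sequences. If most are substantially mutated, use L. If many are near germline, measure H with a division reporter, or select switched cells, leaving almost no U and roughly H/2. Report that switched count as switched output only.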